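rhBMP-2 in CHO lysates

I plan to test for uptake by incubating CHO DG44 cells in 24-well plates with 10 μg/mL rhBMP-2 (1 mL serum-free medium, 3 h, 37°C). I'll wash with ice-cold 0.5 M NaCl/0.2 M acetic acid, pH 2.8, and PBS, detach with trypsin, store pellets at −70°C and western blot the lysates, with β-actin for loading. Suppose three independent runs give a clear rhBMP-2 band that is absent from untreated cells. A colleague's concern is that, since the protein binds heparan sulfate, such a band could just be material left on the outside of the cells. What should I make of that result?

Surface carryover is a reasonable thing to consider, because BMP-2 has a basic N-terminal region that binds heparan sulfate, and each well receives 10 μg. Retention of just 0.1% would leave 10 ng, which a western blot could detect. After PBS washing alone, a band would be ambiguous.

The planned harvest, however, removes surface protein in two independent ways. The 0.5 M salt weakens the largely electrostatic interaction with heparan sulfate, while pH 2.8 disrupts receptor binding, and the cold halts trafficking during the wash. Trypsin then cleaves exposed proteoglycan cores, receptors and the lysine- and arginine-rich heparin-binding segment of BMP-2 itself, with released material discarded when the cells are pelleted. To explain a clear band, external protein would have to survive both treatments in quantity. Traces may do so, but they are unlikely to outweigh three hours of uptake at 37°C, especially as heparan sulfate proteoglycans themselves carry bound ligands into cells.

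A related possibility is that BMP-2, which is poorly soluble near neutral pH, deposits on the cells or plastic and follows them into the pellet. It is much more soluble in dilute acid, though, and the washes and transfer out of the well also work against this route, making it an unlikely main source.

The reproducible band should therefore be read as good evidence that CHO DG44 cells internalise rhBMP-2. The acid/salt wash and trypsinisation already address the colleague's concern. A parallel incubation at 4°C, harvested identically, would measure any residual surface contribution and should give little or no band, but the qualitative conclusion is reasonable as the experiment stands.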